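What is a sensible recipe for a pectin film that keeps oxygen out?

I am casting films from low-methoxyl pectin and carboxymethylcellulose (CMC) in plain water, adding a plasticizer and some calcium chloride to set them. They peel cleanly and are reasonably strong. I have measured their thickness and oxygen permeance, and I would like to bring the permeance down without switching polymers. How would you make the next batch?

Most people crosslink with calcium chloride, but it acidifies the mixture to about pH 3.5, and calcium needs ionized carboxyl groups to bridge the chains. Their fraction is roughly 1/(1 + 10^(pKa − pH)). With pectin's pKa near 3.5, that leaves only half ionized. Simply adding more calcium can crack the film.

The change that matters is to supply the same moles of calcium as propionate or acetate. These weakly basic salts lift the pH to about 4.4–4.8, ionizing around nine-tenths of the groups, which is probably why the films pass less oxygen.

1. Pick propionate if available, since it also inhibits mold. Use 1.68 g of the anhydrous salt per gram of anhydrous chloride, or 1.27 g per gram of dihydrate.
2. If you have no settled dose, take 1.9 mmol calcium for 3.0 g pectin and 0.9 g CMC. That is 354 mg propionate or 334 mg acetate monohydrate.
3. Dissolve the pectin in 50 mL water at 80 °C and add your plasticizer. Dissolve the CMC in 25 mL at 70 °C. Combine them at 75 °C.
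4. Dissolve the salt in 25 mL water and trickle it in while stirring hard. Stir for 30 minutes at 75 °C, then cool to room temperature.
5. Look for pH 4.4–5.0. Near 3.5, much of the pectin is still protonated.
6. Expect up to twice your usual viscosity. If pouring is difficult, spread with a blade gap of about 1.2 mm. Dry for 18 hours at 40 °C.
7. Test replicates beside equimolar chloride films at your intended humidity, comparing permeance multiplied by thickness.

Do that last step, because experience differs among labs. The support comes from dry films plasticized with oleic acid, and glycerol or moist food weakens the barrier and may alter the gain. Do not count on a better carbon dioxide barrier, and expect water vapor to pass readily.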